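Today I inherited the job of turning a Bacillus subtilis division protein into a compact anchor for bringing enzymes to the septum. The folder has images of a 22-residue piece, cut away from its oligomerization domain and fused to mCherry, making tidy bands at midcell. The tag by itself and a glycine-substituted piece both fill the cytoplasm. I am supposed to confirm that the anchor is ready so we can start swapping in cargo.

The oligomerization domain is gone, and every band was seen with mCherry. That tag may pair weakly, lending a grip our cargo might not supply. The evidence is thin, but my controls cannot exclude it, since each lacks a working anchor.

I'll put the piece on superfolder GFP three ways: V206K for a monomer, and V206A and N149Y separately for dimers. Linker, orientation and protein level must match, with free tags alongside. Bands with V206K would mean no added dimerizer is needed. Bands only with the dimerizing fusions would mean our anchor works when paired.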